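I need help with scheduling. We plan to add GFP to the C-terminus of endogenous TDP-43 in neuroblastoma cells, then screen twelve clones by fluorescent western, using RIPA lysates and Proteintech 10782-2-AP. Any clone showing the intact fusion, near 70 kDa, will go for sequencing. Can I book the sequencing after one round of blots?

Your screen uses a single probe on a mixture of whole and processed molecules, where some forms can go unseen. Fish egg sugars, for instance, get undercounted when an unusual cap resists the enzyme used to identify them. For reasons unknown, your antibody can overlook the endogenous 35 kDa TDP-43 fragment. Findings differ among labs, so a study of cleavage should begin with Abcam ab57105 and verify detection locally.

That omission could happen on your blots too, but it matters only if the fragment enters the decision. Yours rests on the intact fusion, and a clone qualifies whether or not anything appears at 35 kDa.

Keep your antibody and book the slot. Run the clones beside parental lysate, and send those with the extra band near 70 kDa.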